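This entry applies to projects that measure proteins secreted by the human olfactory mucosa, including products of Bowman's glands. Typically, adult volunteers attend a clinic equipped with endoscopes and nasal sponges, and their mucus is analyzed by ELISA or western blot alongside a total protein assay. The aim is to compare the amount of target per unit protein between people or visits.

The deciding detail is that results are expressed per unit protein. Added saline cancels out of that ratio, whereas protein from neighboring tissue does not. Our default is therefore a small head-down lavage. Expect roughly ten times more of the gland marker LCN15 per unit protein than from an endoscopically placed cleft sponge, whose abundant protein probably comes largely from respiratory mucus.

1. Ask the volunteer to kneel and rest their forehead on the floor. This lets fluid settle in the narrow cleft, where the olfactory patches lie.
2. Deliver 1 mL of 37°C saline into one nostril and hold the posture for one minute, so that secretions can enter the fluid. An upright or larger rinse cannot be assumed to sample the same area.
3. Have the volunteer stand while you catch the outflow. Freeze it at once in liquid nitrogen and keep it at −80°C to limit degradation.
4. Obtain respiratory mucus with a sponge left in the nostril for ten minutes. This provides the reference for checking origin.
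5. Assay total protein and target. For LCN15, begin near 2 µg of protein per lane or 2.5 µg/mL for ELISA, and use a dilution series to stay within range.
6. Divide target by total protein to remove the effect of dilution.
7. Divide the lavage's LCN15-to-protein ratio by the respiratory ratio to obtain enrichment. Expect a value in the tens, and review posture first if it is low, because pooling depends on head position.
8. Allow for age in comparisons, because normalized LCN15 can be lower in older people even when smell is normal.

The evidence is narrow and concerns LCN15 alone, and the anatomical explanation is unproven. For another target, try lavage and a cleft sponge in opposite nostrils and choose the one with higher enrichment, whatever its yield. Keep sponges for work that requires undiluted mucus and for people who cannot hold the posture.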